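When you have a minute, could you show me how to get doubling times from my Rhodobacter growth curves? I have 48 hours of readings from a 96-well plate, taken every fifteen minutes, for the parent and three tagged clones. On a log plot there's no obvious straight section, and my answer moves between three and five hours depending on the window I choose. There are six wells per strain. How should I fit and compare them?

Fit each well over the same OD range, rather than the same time window. First check the blank, since a small error there bends a log plot.

- Subtract the medium blank, then plot the slope of ln(OD) against OD using a sliding window of about three hours. A plateau marks exponential growth.
- Choose one range on that plateau for all strains, ideally spanning two doublings. Corrected OD 0.02 to 0.1 is a reasonable start if it clears your noise.
- Regress ln(OD) on time within that range. Doubling time is ln(2) divided by the slope, so 0.17 per hour gives 4.1 hours. In Excel, use =LN(2)/SLOPE(lnOD_range, hours_range).
- Shift the range up and down to check that each clone's ratio to the parent holds.

If there is no plateau, the rate really is changing, often because oxygen becomes limiting. Report an average over your stated range, and next time try a smaller inoculum from growing cultures, 100 to 150 µl per well and stronger shaking. Reading at 660 to 700 nm reduces pigment interference.

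Six wells from one culture are technical replicates, so average them and repeat on three days, scattering strains across the inner wells. Compare growth rates by ANOVA with day as a block and Dunnett's test against the parent, reporting each difference with its confidence interval.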